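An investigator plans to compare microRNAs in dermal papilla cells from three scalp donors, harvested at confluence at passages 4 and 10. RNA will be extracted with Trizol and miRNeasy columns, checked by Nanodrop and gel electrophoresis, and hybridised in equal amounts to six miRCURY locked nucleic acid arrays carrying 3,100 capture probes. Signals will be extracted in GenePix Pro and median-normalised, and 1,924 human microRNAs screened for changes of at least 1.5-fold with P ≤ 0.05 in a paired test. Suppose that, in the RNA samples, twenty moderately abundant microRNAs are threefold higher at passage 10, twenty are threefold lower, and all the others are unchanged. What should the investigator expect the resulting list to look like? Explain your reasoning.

The list should contain most or all of the forty changed microRNAs, in the correct directions, with perhaps a few false entries near the cutoff.

A threefold change is 1.58 log2 units, well above the 0.58 threshold, and moderately abundant species give reliable signals. With three pairs, significance requires t above 4.3, which is met when the standard deviation of the paired differences is below about 0.6.

Could the array make unchanged microRNAs look strongly altered? The P criterion alone would admit up to roughly 94 by chance, but they must also shift 1.5-fold. Assuming a rough standard deviation of 0.3, that is over three standard errors, so only a handful, mostly dim probes, should pass both filters. Median normalisation is secure because 98% of the microRNAs are unchanged and the rest move symmetrically. Cross-hybridisation from unchanged species is the same at both passages and tends to compress ratios, while locked nucleic acid probes limit spillover from changed species to occasional close relatives. The strong hits should therefore reflect real differences in the RNA.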